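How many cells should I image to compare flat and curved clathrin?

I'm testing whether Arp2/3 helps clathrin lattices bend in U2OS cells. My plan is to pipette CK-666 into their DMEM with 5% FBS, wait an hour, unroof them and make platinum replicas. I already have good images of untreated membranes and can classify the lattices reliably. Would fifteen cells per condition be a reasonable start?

Fix the medium before choosing a sample size. Branched actin remains plentiful under CK-666 even with 2% serum, and imaging more cells cannot remove that bias. Drop to 0.1% FBS for around 18 hours and stay there during a 4-hour treatment at 200 µM. Compare with DMSO cells starved alongside, since starvation alone increases flat lattices. Before classifying shapes, record what proportion of lattices contact branched networks in each set of replicas. Controls should keep them, while most treated lattices should have none. That check matters because the evidence behind these conditions is qualitative.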